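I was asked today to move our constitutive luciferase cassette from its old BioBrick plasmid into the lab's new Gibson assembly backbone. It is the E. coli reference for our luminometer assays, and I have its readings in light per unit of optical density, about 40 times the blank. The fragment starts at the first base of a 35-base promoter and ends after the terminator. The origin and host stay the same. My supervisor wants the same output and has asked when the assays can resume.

Gibson assembly leaves no scar, but it still gives this promoter new upstream DNA, which RNA polymerase contacts. Even swapping a four-base MoClo scar can shift expression more than tenfold. I cannot predict this junction, so I will allow for tenfold and promise no date before measuring.

Using 1 + (B - 1)/f, with the blank standing in for autofluorescence, I get 1 + 39/10, or about five times background. That is detectable but would not replace our reference.

My easiest option is to carry the old upstream DNA along and so keep the junction. I am tempted to design a bland spacer instead, but removing hairpins and promoter motifs does not make one reliably neutral. If the old flank cannot come and the direct move misses the target, I will do the following.

1. I will put a fluorescent reporter behind the promoter at the old junction and each new one. The old level is my target, and the worst context is my template.
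2. I will insert 36 random bases just upstream of the promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each, then digest with DpnI and blunt-ligate. Shorter spacers seem less consistent, though the evidence is thin.
3. I will compare geometric means for about two 96-well plates of clones by flow cytometry. A regulated promoter would need both induction states with its regulator present.
4. I will retest and sequence the closest matches, rather than the brightest clones. If none match, I will change the promoter or ribosome binding site.
5. I will store spacer and promoter as one part, giving any second copy a different spacer to limit recombination.
6. I will change the upstream junction and check that expression holds.

Polymerase can reach beyond 36 bases, so I still need to read the final luciferase plasmid against the old one.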